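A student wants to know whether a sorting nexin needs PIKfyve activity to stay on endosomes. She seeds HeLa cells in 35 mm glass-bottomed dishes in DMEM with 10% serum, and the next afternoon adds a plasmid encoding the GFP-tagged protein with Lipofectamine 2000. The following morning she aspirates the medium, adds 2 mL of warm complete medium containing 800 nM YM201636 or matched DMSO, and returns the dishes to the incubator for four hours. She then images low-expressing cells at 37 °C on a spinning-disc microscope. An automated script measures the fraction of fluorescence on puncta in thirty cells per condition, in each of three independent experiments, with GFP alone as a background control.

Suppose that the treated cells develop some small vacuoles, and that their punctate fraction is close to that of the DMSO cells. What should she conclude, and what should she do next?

An unchanged punctate fraction is informative only if PIKfyve was substantially inhibited. Vacuoles suggest that the drug acted, but four hours of strong inhibition would usually give conspicuous swelling in HeLa cells, so a few small ones leave room for residual activity. Serum can bind some of the compound, and a poorly dissolved or ageing stock would lower the dose further. The remaining PI(3,5)P2 might then suffice to hold a protein expressed at low levels.

The transfection reagent also acts on the compartment being measured. Lipofectamine enters through endosomes, and its cationic lipid can remain there after the medium is changed, potentially altering their size and their response to the drug. It would not alone explain vacuoles absent from the DMSO dishes, but it makes their size a less certain guide to inhibition. DMSO and fresh serum are matched between conditions, while GFP-driven clustering is unlikely to dominate in dim cells.

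Blocking PIKfyve also spares its substrate, PI3P, which many sorting nexins bind. Retention through PI3P would be a real answer to her question, since the protein would be staying on without PIKfyve activity, although it would not show that the protein never binds PI(3,5)P2. Swelling could also turn puncta into rings that the script misses, but that should tend to lower the score and so is a poor explanation for no change.

She should conclude that localisation was not detectably altered by this treatment, with independence from PIKfyve plausible but not yet established. The next step is to repeat the comparison with an added 100 nM apilimod arm, checking in transmitted light that the very cells being measured are clearly vacuolated. If the protein remains on puncta and vacuole rims in those cells, she can reasonably report that it does not need PIKfyve activity over four hours. If it disperses, the original inhibition was probably incomplete.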